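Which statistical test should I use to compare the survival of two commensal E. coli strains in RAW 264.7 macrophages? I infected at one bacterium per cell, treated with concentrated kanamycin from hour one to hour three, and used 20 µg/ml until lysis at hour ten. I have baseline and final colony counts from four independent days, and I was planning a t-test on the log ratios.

A quick test could report a difference in kanamycin sensitivity as a significant difference in macrophage survival. Pinocytosis carries the drug into the cells, and seven hours at 20 µg/ml can depress intracellular counts even when that concentration barely kills in medium. Replication will not remove this bias.

Before testing anything, redo the incubation without drug. Use killing curves to choose the lowest dose that eliminates both strains within two hours. After that treatment, rinse three times with warm drug-free medium, using 1 ml per well in a 24-well plate. Harvest the baseline wells and give the rest 500 µl of complete medium containing no antibiotics at all.

Because E. coli multiplies quickly, plate supernatants after rinsing, during incubation, and just before lysis. If their counts per well become appreciable relative to the lysates, strengthen the kill and rinses, replace the medium periodically, or finish earlier. Then compare log(final count / baseline count), paired by day.

The artifact's size is less certain for bacteria that remain in phagosomes, so keep some kanamycin wells alongside to measure it.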